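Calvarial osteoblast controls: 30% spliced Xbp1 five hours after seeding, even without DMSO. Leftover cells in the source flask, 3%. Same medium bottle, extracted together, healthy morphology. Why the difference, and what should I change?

My best bet is replating itself. In MC3T3-E1 calvarial cells, Xbp1 splicing rises as they attach and spread, peaks around six hours and returns to baseline by 24. Your wells would be near that peak, while the flask cells were spared it. Let them settle for 24 to 48 hours before dosing or taking a baseline, and check the timing if yours are primary cells.

These are the causes to consider, likeliest first:

1. The cells are still spreading. Waiting is the remedy, and avoiding trypsin will not prevent it. To limit any added handling stress, neutralise promptly, spin at about 200 g for five minutes, and plate straight away in warm medium.
2. The new wells are too sparse or crowded. Seed around 10,000 to 20,000 cells per square centimetre, aiming for 70 to 80% confluence at treatment.
3. The plate conditions differ. Match the flask's surface or coating, limit time outside the incubator, and avoid evaporation in edge wells.

To tell these apart, sample the flask, the suspension just before plating, and untreated wells at 5, 24 and 48 hours, using two densities. Splicing already present in the suspension implicates harvesting, while an early peak that fades confirms a replating response. If it persists, look at density and the plate, and try collagen I coating.

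Include 100 nM thapsigargin for four hours to check that rested cells still respond, and add treatments in a small volume to avoid disturbing them. Repeat any five-hour experiments, since that background could mask modest effects and cannot reliably be subtracted.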